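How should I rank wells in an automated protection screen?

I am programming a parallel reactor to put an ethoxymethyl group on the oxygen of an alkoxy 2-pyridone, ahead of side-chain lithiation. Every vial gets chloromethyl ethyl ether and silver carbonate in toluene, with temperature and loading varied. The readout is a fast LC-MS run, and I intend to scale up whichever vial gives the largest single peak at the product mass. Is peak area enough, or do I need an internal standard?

Even with a standard, you could be optimising the wrong compound. The N- and O-protected isomers have identical masses, and with chloromethyl ethyl ether, silver carbonate can send everything to nitrogen. Low solvent polarity pushes the same way. That matters because the N-isomer can develop the normal anion colour with LDA and still fail to add to a ketone.

Drop the silver and make solvent polarity your main variable. Centre the design on 0.3 M pyridone in dry DMF, 2 equivalents of diisopropylethylamine and 3 equivalents of chloride, at room temperature for 3 hours. Keep the reactor in a hood, as the chloride is a volatile carcinogen. DMF may favour oxygen severalfold, but evidence is sparse and substrates differ, so include dichloromethane for comparison.

Quench with water, extract with ethyl acetate and measure crude ratios by NMR. Assign each isolated isomer by HSQC: the methylene singlet near 5.7 ppm correlates to about 91 ppm on oxygen, or 71–78 ppm on nitrogen. Match those assignments to retention times, then rank vials by calibrated O-ether yield.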